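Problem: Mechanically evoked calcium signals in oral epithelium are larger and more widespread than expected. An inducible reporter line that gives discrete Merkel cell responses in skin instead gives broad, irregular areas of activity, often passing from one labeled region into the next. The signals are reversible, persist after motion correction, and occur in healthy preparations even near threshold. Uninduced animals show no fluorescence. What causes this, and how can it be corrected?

The likeliest cause is that the driver labels ordinary epithelial cells in the mouth, probably keratinocytes. These respond to compression even without Merkel cells, producing large, real calcium waves that survive motion correction. Specificity in skin doesn't guarantee it elsewhere. Atoh1-CreERT2 can label mostly non-Merkel cells in adult oral epithelium, though this may vary with allele, reporter and schedule. Sox2 likewise marks Merkel cells in skin but is widespread in basal oral epithelium. Dark uninduced animals argue against leak, but say nothing about which cells recombine after tamoxifen.

1. Check identity first. Stain induced oral tissue for GFP, K8 or K20, and K14, with skin from the same mouse as a control. Measure the fraction of GFP-positive cells or area that carries the Merkel marker. Patches of GFP-positive, K14-positive cells lacking Merkel markers would confirm off-target labeling. Taste buds also express K8, so use morphology and location to exclude them.
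2. If labeling is broad, switch to VGLUT3-Cre and validate it at your oral site, noting that it also labels some sensory neurons. Analyze single cell bodies about 9 to 12 µm wide and exclude irregular patches. In gingiva, keep only clustered cells, since scattered ones are mostly not Merkel cells. With your current line, the patches may be clones from labeled progenitors, so a single lower tamoxifen dose and imaging within a few days may shrink them, although this won't make the driver specific.
3. If labeling is confined to Merkel cells, consider blur from densely packed or out-of-focus clusters. Blur gives simultaneous signals in neighboring regions, whereas propagation gives delays that grow with distance. Use thinner optical sections and single-cell ROIs with local background subtraction.
4. If verified Merkel cells still activate in sequence, ATP or coupling through unlabeled keratinocytes may be recruiting them. Try apyrase at 10 to 20 U/mL and, separately, carbenoxolone at 50 to 100 µM, each with washout. Carbenoxolone has other targets, so treat that result as suggestive. Spread that persists with specific labeling and good optics may be real oral physiology worth studying.

Until a better line is ready, take a z-stack of each field, stain it afterward, and analyze only confirmed Merkel cells, concentrating on their earliest responses. Your existing movies may also be useful, because onset maps can separate immediate, focal responses from later waves. Timing doesn't establish identity, though, so report unconfirmed responders as labeled epithelial cells. I wouldn't rely on blockers to clean up the main dataset, since they can alter Merkel cell responses too.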